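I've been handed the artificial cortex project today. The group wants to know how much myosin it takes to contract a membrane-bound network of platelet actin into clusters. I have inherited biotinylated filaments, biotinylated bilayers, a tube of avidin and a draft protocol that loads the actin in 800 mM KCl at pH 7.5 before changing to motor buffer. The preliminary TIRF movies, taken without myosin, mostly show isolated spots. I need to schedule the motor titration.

I can't interpret a contraction threshold unless I start with a connected network. Those spots could be long filaments caught at one point, so I'll look for waving tails in widefield.

The loading buffer is my main suspect. High salt was presumably meant to stop stray sticking, but avidin's positive charge is also what brings negative actin close enough for biotin to bind. With that attraction screened, I could mistake missing actin for insufficient myosin.

I'll load at 50 mM KCl, adding 10–100 nM actin for ten minutes at a time until coverage plateaus, then rinse with five to ten chamber volumes of the same buffer. If high salt proves necessary, I'll use neutravidin, which works either way. Native streptavidin, being acidic, would actually need 0.5–1 M.

A full field won't tell me what is holding it down. I'll run unbiotinylated filaments alongside and change to neutravidin if many remain. Since the salt guidance is largely qualitative, I'll also compare coverage with the inherited condition and verify retention in motor buffer. Then I can titrate myosin.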